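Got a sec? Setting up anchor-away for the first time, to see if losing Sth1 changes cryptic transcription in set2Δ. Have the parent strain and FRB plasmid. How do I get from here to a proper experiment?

Start by tagging Sth1 and proving that depletion works, then delete SET2 in that strain.

1. Check that the parent carries tor1-1, fpr1Δ and RPL13A-2×FKBP12.
2. Amplify the FRB cassette with 40 to 60 bases of homology to fuse it to the STH1 C terminus, removing the stop codon. Transform, verify both junctions and keep two clones that grow normally.
3. Spot onto YPD with and without 1 µg/mL rapamycin. Sth1 is essential, so tagged cells should fail to grow on drug while the parent grows. With FRB-GFP, also check nuclear exit.
4. Delete SET2 in both tagged and parent strains, and confirm loss of H3K36me3 by western.
5. Pilot at OD600 around 0.4, sampling 0, 30, 60 and 90 minutes after adding 1 µg/mL rapamycin. Assay FLO8 and STE11 by northern or 3′/5′ RT-qPCR, with untreated, untagged set2Δ as your positive control. Check that tagged set2Δ matches it without drug, since a tag that wild-type cells tolerate can still alter a mutant's phenotype. Compare protein levels too if you have an antibody against Sth1 itself.
6. Run all four strains with rapamycin or DMSO in biological triplicate. About 60 minutes is a reasonable default, as longer depletion adds indirect effects.
7. Use stranded RNA-seq, or 5′ end mapping for precise start sites, and test whether the depletion effect depends on SET2.

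Add a fixed proportion of S. pombe cells before extraction, because RSC loss reduces transcription broadly. If FRB tagging alone makes cells sick or shifts cryptic transcription, try a longer linker or an auxin degron, with the same checks.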